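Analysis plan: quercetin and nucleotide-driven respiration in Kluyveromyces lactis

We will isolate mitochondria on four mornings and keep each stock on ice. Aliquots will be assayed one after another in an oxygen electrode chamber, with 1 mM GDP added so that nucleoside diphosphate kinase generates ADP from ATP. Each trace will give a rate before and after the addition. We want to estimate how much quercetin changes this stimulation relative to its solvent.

The first GDP trace of every isolation will be reported separately from the treatment comparison. In fresh baker's yeast mitochondria, GDP can raise respiration about 2.3-fold in the first trace but only about 1.25-fold in later aliquots, a level that holds for hours. The first increment is thus about five times the others. Averaged into three controls, it would make an inert compound appear nearly 60% inhibitory. Randomizing within a preparation only changes which group receives it.

That evidence comes from one laboratory and one strain, so we will check whether K. lactis behaves similarly without assuming the same numbers.

1. We will use 5 mM succinate, 2 mM ATP, 2 mM magnesium and 10 mM phosphate, without phosphorylation inhibitors. ATP will precede succinate to steady the baseline.
2. We will start with an untreated GDP trace and log the time since isolation for every run.
3. Each response will be the rate after GDP minus that trace's baseline.
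4. Beginning 15–30 minutes later, we will repeat solvent traces until two consecutive responses agree within our usual repeatability. Waiting will not replace this check, because the effects of time and run order have not been separated.
5. We will then interleave quercetin and solvent in balanced order, choosing replication from the scatter of the settled responses.
6. A closing solvent trace will test whether the plateau held. If it did not, we will flag that comparison as unreliable.
7. If stimulation is weak, we will add 1 mM ADP after GDP to check that respiration can still rise. Oligomycin, which should abolish kinase-driven stimulation, will be tested last to avoid carryover.

For each isolation, percent inhibition will be 100 × (1 − mean quercetin response / mean solvent response), using only interleaved traces. We will summarize these four estimates and list the first-to-plateau response ratios to show whether this species has the drop.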